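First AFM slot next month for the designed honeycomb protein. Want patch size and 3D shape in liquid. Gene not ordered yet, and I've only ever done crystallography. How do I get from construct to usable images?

Order the gene this week, already cloned, and plan on tapping or force-curve imaging on mica in buffer. Use a validated construct if one exists. Otherwise, choose a T7 vector with a cleavable His tag and short flexible linker on a terminus pointing out of one face, away from the lattice contacts. Leave the tag on for imaging: it can tether patches to negatively charged mica with room to bend, whereas direct adhesion may flatten them. Allow two weeks for delivery and one for purification, and ask the facility now for an operator and sharp probes of about 0.1 N/m.

Express in BL21(DE3) overnight at 18 °C, then run nickel affinity and gel filtration. A milligram is plenty. Check the pellet, because lattices can assemble inside cells, and try higher salt if yours does. For a two-component design, purify the parts separately and mix afterwards. Screen assembly by negative-stain EM before your slot if you can.

On the day, put 20 µL on freshly cleaved mica for 15 to 30 minutes, rinse gently and keep it wet. Start at 0.1 mg/mL in 20 mM MES, pH 6.5, with 150 mM KCl, so the histidines carry some charge, or in your assembly buffer if the lattice needs it. Treat it like a small crystallisation screen: if nothing sticks, try pH 6 or a little more protein before adding 10 mM magnesium chloride, and dilute tenfold if patches merge. Tethering may not work for your design, so if time allows, compare a cleaved portion. Tethered patches should stand slightly taller.

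Image buffer-only mica first, then the sample at around 100 pN and 1 to 2 lines per second. Take several 5 µm fields for patch sizes, aiming for 100 patches, and 200 to 500 nm scans for the honeycomb. Compare the Fourier transform with your designed unit cell, and zoom out afterwards to check for damage. Save raw heights and level using only bare mica, since automatic flattening can erase real curvature.

AFM sees only the upper surface, and even with a tether, mica can flatten curved patches or grow its own. For size and shape in solution, cryo-electron tomography is the better tool. If the protein is late, use the slot to practise on a facility sample such as purple membrane, and book a second session now either way.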